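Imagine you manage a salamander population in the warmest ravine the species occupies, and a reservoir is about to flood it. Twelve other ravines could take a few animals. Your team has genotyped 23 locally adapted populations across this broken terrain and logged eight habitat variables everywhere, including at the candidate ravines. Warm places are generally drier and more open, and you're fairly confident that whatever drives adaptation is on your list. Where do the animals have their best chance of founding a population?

You'll be tempted to put all eight variables into one latent factor mixed model. Think about what you're asking. From 23 populations, it must decide at every SNP how much credit goes to warmth and how much to the dryness accompanying it. Those estimates wobble so much that you might rank ravines better with no genetics at all.

So run eight models, one for each variable. Yes, you'll count some effects twice. When the true drivers are on your list, that is often the cheaper mistake.

First standardize the variables, scaling the candidates identically, and let a genetic PCA guide the number of latent factors. Use all L SNPs that pass quality and frequency filters. Stand the eight coefficient vectors side by side, and call that B. For a ravine differing from home by d, the geometric offset is dᵀBᵀBd/L, and lower is better. Don't just add eight individual offsets, because you'd lose the cross terms.

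This advantage hasn't been confirmed in the wild. See whether your favorites survive dropping each population, and whether environmental distance agrees.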